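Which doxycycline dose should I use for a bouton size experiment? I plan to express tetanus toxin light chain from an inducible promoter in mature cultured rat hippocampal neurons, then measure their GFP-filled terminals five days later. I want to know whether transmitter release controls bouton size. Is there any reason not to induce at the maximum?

Yes, because injury could masquerade as an effect of silencing. This toxin can damage adult fly olfactory receptor axons, and anecdotally, milder induction harms them less. That makes damage a risk to check in your cultures, though it may not occur. Run a doxycycline series alongside inactive-toxin controls, record evoked transmission, and score axon integrity and raw bouton size blind. If you find damage that disappears only when transmission returns, cross-check with another silencing method. Otherwise, use the lowest dose that demonstrably blocks release, provided the axons look intact.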